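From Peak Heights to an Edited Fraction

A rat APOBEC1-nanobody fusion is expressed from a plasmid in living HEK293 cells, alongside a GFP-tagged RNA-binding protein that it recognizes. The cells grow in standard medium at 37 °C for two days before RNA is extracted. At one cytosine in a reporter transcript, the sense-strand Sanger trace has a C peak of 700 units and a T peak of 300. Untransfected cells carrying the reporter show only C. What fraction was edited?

Each edited molecule yields T after RT-PCR, and each unedited molecule yields C. Peak heights roughly track their abundance, so the edited fraction is T/(C+T), here 300/1,000, or about 30%.

With purified fusion, salt near 75 mM or cooling to 25 °C can hide activity, which calls for about 20 mM NaCl at 37 °C. Even there, labs' results are mixed and a salt series is the check. This fusion worked inside living cells, where those limits should not be assumed. Keep the standard medium and report about 30%, confirming it in replicate cultures.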